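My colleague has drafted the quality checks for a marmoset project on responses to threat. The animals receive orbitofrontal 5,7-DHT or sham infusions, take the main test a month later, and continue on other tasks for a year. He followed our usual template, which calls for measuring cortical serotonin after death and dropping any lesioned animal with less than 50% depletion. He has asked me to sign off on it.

Nearly a year separates the main test from the assay. After local infusion, rat orbitofrontal serotonin can recover completely in about three months, and recovery also occurs in marmosets. His rule could therefore discard properly lesioned animals. He should remove it and expect that final values may approach sham. To verify the procedure, he needs separate, identically infused animals and shams collected at one month, with numbers powered for the deficit at that stage. The rat timetable may not transfer, so he should pilot the timing in marmosets first.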